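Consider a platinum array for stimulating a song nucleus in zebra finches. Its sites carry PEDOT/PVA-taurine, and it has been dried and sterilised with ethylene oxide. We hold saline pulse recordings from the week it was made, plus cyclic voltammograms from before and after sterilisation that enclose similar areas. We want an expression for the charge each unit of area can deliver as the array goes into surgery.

Remeasure the charge injection limit after sterilisation and full rehydration, and adopt that baseline. Voltammetry counts charge exchanged over seconds, whereas a pulse draws only on rapidly accessible charge. Matching voltammograms therefore cannot imply matching limits, and this processing probably lowers the limit. Evidence is sparse, so compare with your earlier recordings.

During balanced biphasic pulsing, end-of-cathodic-phase voltage equals access voltage plus polarisation. Subtract the access voltage and find the current I giving −0.6 V against Ag/AgCl. Phase width t delivers charge It, so geometric area A gives the saline limit It/A.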